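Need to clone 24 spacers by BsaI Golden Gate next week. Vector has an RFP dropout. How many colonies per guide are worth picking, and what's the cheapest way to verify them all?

Pick two non-red colonies per guide, sequence one, and keep the other as a backup. With an RFP dropout, most will be correct, so expect about 24 to 30 Sanger reads in total.

1. Include a reaction without insert to see how much non-red background the vector gives. If it is substantial, pick four per guide.
2. Let the color develop before picking, since young red colonies can look white. Extra hours of growth or a blue light box will help.
3. Grow the picks in a 96-well block and save glycerol stocks.
4. Send colonies or unpurified colony PCR products for Sanger sequencing, whichever your provider does more cheaply. One vector primer about 100 to 150 bases upstream of the spacer covers every guide.
5. Check the promoter, spacer and scaffold, then miniprep only the confirmed clones.

Colony PCR using each spacer's bottom oligo with an upstream vector primer is cheaper, but it misses synthesis errors, so use it only as a prescreen if background is high. Whole-plasmid sequencing is worth doing once on the parent vector.

Before ordering oligos, check the overhangs and make sure no spacer contains or creates a BsaI site.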